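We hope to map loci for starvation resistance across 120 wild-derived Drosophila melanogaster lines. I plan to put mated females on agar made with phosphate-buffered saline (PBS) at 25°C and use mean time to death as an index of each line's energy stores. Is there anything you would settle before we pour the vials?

Settle the medium. Starved at 29°C, females of one laboratory genotype live longer, up to around ten days, when PBS is replaced by just the holidic diet's ions, trace metals and acetic acid buffer. That gain isn't established for wild lines or 25°C.

Split several lines between both media at 2% agar, with three vials of 15 each, and score deaths twice daily. Call your trait survival, and assay triglyceride and glycogen in dying flies before inferring depletion. If the minerals extend life, map the whole panel on them. Otherwise, stay with PBS.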